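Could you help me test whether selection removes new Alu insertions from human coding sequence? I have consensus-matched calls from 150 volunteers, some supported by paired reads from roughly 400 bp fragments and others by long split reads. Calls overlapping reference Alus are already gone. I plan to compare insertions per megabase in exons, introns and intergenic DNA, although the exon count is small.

Your calls come from Alu-like reads, which existing Alus and ancestral 7SL RNA sequences also produce. A few artifacts could inflate that small exon count, so clean up first.

Exclude every candidate within 200 bp of a 7SLRNA annotation, which Alu masks miss. Exclude pair-only calls within one upper-percentile fragment length of reference Alus, since unusually long fragments mimic insertions there. Spare uniquely anchored long split reads from this second mask.

These widths are provisional, so confirm that no excess remains just outside them. Then calculate rates per unmasked megabase, separately for each evidence type.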